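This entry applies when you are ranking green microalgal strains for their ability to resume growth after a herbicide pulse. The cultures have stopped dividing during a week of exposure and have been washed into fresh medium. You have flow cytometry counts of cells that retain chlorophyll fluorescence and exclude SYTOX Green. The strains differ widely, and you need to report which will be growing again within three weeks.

**Likely problem.** Pigment and intact membranes can persist in cells that will never divide again. A strain with abundant apparent survivors may fail, while one with a few competent cells recovers. Ranking by cytometry can therefore reverse the true order.

**Remedy.** Follow independent washed cultures for every strain, dose and exposure schedule, alongside solvent controls. Keep volumes and starting densities consistent, and record absolute viable counts at washout. Check weekly for a sustained rise in cell number. Calculate p as cultures regrown by day 21 divided by cultures started, and rank strains by p with binomial intervals. Add replicates if the intervals are too wide to separate them. If later work needs k recovered cultures, start enough that P[Binomial(n, p) ≥ k] reaches your chosen confidence.

**Checks.** Verify that controls grow and that positives survive subculture. Keep negatives longer to catch late recovery, and report the last day observed without calling them dead. The mismatch depends on the compound and may be small for yours, which only regrowth can establish.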